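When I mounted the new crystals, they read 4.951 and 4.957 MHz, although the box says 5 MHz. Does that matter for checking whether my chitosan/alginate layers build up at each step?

No, both crystals are fine. The 5 MHz on the box is nominal, and readings around 4.95 MHz are normal. Small differences in quartz and electrode thickness explain the 6 kHz between them. You measure shifts from each crystal's own baseline, and even if you convert to mass, using the nominal frequency introduces only about 2% error.

For the build-up itself, this is a good starting routine:

- Use about 1 mg/mL of each polymer in 0.15 M NaCl at pH 5 to 5.5, where chitosan stays dissolved and both are charged. Match the rinse to that pH and salt concentration.
- Wait for a baseline that drifts less than about 1 Hz in ten minutes.
- Start with chitosan, allowing about ten minutes per polymer and five to ten per rinse.
- Compare readings at the end of each rinse, always on the same overtone.

You should see frequency step downward, usually with rising dissipation. The first few steps are often small, and the two polymers needn't give equal shifts. If growth barely starts on bare gold, prime it with polyethyleneimine. These films hold a lot of water, so an occasional upward step can mean the film has contracted, especially if dissipation falls too. Plotting both signals against layer number will show whether it keeps growing.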